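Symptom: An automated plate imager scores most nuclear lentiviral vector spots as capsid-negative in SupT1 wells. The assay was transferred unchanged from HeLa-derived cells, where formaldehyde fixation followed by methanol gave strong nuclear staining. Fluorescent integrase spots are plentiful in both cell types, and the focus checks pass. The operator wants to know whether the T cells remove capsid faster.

Likely cause: CPSF6 is hiding the capsids. Methanol or PF74 alone uncovers them in HeLa-derived cells, but SupT1 and primary CD4+ T cells require both.

Remedy: Dose live wells with 15 µM PF74 for 2 hours at 37°C, fix in formaldehyde, then extract for 10 minutes in ice-cold methanol. Revalidate for each cell type, macrophages included, and minimize the pulse.

Checks: Compare spots per nucleus with DMSO wells, as some labs see losses. Reserve PF74-free wells for position, integrity and DNA exposure, since the drug can alter all three.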